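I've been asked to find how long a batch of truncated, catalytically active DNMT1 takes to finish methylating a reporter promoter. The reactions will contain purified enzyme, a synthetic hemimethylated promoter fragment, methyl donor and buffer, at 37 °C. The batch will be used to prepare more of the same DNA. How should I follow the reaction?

The truncation makes me pause, because trimming a protein can spare the activity I measure while removing another. In cells with little DNMT1, all of it truncated, a promoter can stay methylated yet be poorly silenced. EZH2 or class I HDAC inhibitors alone can then induce it tenfold or more, probably because the enzyme no longer recruits repressors well.

For that to mislead me, there would have to be histones, repressors to recruit and transcription to repress. My tubes have none of them. Methyl transfer is the only job available, and I'm timing the very batch that will do it.

An ordinary time course will serve. I'll stop aliquots at intervals, bisulfite-sequence the initially unmethylated strand alongside a no-enzyme sample, and choose the shortest incubation that gives essentially complete methylation.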